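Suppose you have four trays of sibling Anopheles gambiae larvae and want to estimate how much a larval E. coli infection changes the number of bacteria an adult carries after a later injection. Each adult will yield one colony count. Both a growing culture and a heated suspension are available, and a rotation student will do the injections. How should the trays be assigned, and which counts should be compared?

Begin with what a count represents. It reflects the bacteria that entered the mosquito, their multiplication and their removal. If adult age, sex, challenge dose and sampling time are held constant, systematic differences between groups reflect larval history.

Let U be the typical load in adults from untreated larvae, B the load after larval broth injection, and L the load after live larval infection. Then 1 − L/U is the fractional reduction from the whole treatment. Broth reproduces the wound and medium, so 1 − L/B isolates what the infection adds.

Now let K be the load after larval injection of heated cells. Using 1 − K/B to estimate the effect of infection assumes that K is close to L. In Anopheles gambiae, that assumption fails. L is roughly 0.2 to 0.4 times U, while K and B both stay near U. The substitute would give an answer near zero for a reduction of around 60–80%.

It does not follow that only living material works, since undegradable microspheres bring loads to about 0.4 times U. The stimulus may have to persist through metamorphosis, or one dose of heated cells may be insufficient. In either case, you have to measure L directly.

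The procedure follows from this. At the early fourth instar, inject larvae from the first tray in the mesothorax with 69 nL of live laboratory E. coli in LB, about 34,000 colony-forming units. Give the second tray 69 nL of sterile LB, leave the third alone, and give the fourth heated cells as a comparison. Inject live E. coli into the thorax of all adults at five days old, plate them 24 hours later, and calculate the ratios for each sex.

As larval bacteria can carry over, these ratios do not establish immune memory. Report 1 − L/U and 1 − L/B as your estimates of immune activation across life stages.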